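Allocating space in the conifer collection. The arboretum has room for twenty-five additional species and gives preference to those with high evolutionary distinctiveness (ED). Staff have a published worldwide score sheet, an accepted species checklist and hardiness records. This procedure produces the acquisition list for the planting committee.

A published ED table can contain two kinds of number: values calculated from a phylogeny, and values imputed for species it lacked. The former can survive better sampling largely unchanged, while the latter carry their method's errors. Sorting them together can therefore give planting space to the wrong trees.

1. **Trace each value to its source.** Allow for inflation of around two fifths with genus or family means, and a shortfall approaching half where relatives' ED was shared. Hybrids may balance out overall without being reliable for a given lineage.
2. **Count imputed candidates above or near the cutoff, then scan lower down.** Further work matters little only if none could qualify even after allowing for underestimation.
3. **Complete the best-sampled dated conifer phylogeny.** Fix its molecular relationships and confine missing species to their genus or family, for example using PASTIS and MrBayes with a pure-birth prior. Sample many trees, because placements are uncertain. Watch for oversplit species, which lower ED.
4. **Compute ED = Σ(L/n) on every tree.** L is the length of each branch from root to tip, and n is its number of descendant species. All candidates now share one basis.
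5. **Rank by median, then filter for hardiness.** Pruning tender species earlier would inflate their hardy relatives. Note how frequently each candidate makes the list, to show how secure it is.
6. **Test the pattern locally.** Findings from animals are mixed and may not transfer to conifers. Graph old (y) against new (x), coloured by method, and take median log(old/new) by method and clade. Tree-derived values straying from the 1:1 line call for a look at dating and sampling.
7. **If recalculation is impractical, rank tree-derived values alone.** Decide imputed species on outside evidence. Time since splitting from the closest living relative sets a minimum ED, so an age above the cutoff supports acquisition. Leave undecidable cases unresolved.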